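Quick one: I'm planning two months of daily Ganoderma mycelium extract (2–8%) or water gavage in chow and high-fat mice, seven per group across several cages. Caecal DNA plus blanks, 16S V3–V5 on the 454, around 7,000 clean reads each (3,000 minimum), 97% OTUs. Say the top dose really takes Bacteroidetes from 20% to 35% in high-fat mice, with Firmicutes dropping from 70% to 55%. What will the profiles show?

The profiles should show the shift clearly. In top-dose high-fat mice, Bacteroidetes will be up about 15 points and Firmicutes down about 15, taking the Firmicutes-to-Bacteroidetes ratio from 3.5 to roughly 1.6. Extraction and primer bias may move the exact percentages, but all groups share those biases.

What could undo it is depth, since a few thousand reads will miss many rare caecal OTUs. That would matter if the effect lay in taxa seen only once or twice per sample. Yours lies in the two dominant phyla. Even at 3,000 reads, you would count about 600 versus 1,050 Bacteroidetes reads, with a sampling error of roughly one percentage point or less per mouse. Missing individual rare OTUs doesn't bias those totals, and mice will differ from one another by more than that error.

So the depth is ample. Expect scatter of several points among mice and cages, with the top-dose group visibly richer in Bacteroidetes and poorer in Firmicutes than the high-fat water controls.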